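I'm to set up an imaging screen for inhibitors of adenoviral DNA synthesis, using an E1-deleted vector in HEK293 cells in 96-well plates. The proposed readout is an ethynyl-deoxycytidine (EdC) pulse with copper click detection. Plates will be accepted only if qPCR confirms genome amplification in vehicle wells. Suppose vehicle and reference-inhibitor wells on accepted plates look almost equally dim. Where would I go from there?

A failed infection comes to mind first, but the qPCR requirement excludes it. That leaves an assay whose signal needs two cellular activities, converting the tracer and copying DNA, although I only mean to measure one. Whenever conversion is the bottleneck, blocking the later step makes little visible difference.

My vehicle wells would be in just that state. HEK293 cells amplify adenoviral genomes without useful EdC labeling, and HER911 would be no escape because it shares the defect. Their kinases probably activate EdC poorly, though I can't call that proven. Every well would resemble complete inhibition, and longer exposures wouldn't separate real hits.

I'll rebuild the readout around 5-vinyl-2′-deoxyuridine (VdU), pulsed at 50 µM from hour 16 to hour 20. Plain tetrazine dyes would probably leave me with another blank plate, so detection must use the intercalator acridine orange–6-methyl-tetrazine, fresh, at 50 µM for 4 hours at 37°C. It goes on after fixation, since prolonged treatment of live labeled cells itself stalls replication. Before screening, I'll require vehicle wells to stand well above both reference-inhibitor wells and infected wells stained without VdU.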